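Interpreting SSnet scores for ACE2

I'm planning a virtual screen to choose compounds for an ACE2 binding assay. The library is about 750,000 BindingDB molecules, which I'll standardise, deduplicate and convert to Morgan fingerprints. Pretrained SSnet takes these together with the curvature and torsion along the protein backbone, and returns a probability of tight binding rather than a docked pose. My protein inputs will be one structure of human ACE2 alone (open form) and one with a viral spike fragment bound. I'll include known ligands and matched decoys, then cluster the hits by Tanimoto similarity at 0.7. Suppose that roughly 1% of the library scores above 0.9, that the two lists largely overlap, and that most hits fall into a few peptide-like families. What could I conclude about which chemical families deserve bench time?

Let's start with what the model sees. ACE2 closes around inhibitors, and spike binds outside the catalytic cleft, so both our structures may be essentially open. Could omitting the closed form lose good compounds? That would matter in docking, but SSnet reads local backbone curvature and torsion, and hinge closure leaves most of those values nearly unchanged. It would have to reorder whole families to alter our choice, whereas we would expect mainly small shifts near the cutoff. For the same reason, our overlapping lists are expected and provide little independent confirmation.

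Next, could the model just favour familiar chemistry? It was trained on BindingDB data, so known ligands may score well from memory, and peptide-like inhibitors may score well against many proteins. However, ACE2 is a peptidase with known peptide-like inhibitors, so these families are chemically sensible. Recovery of ligands absent from training, ahead of matched decoys, would strengthen the case. A quick run against an unrelated protein would flag families that score highly regardless of target.

Provided the controls separate, we can reasonably give those few peptide-like families the first bench time, without needing a closed-form screen. From roughly 7,500 hits, we would pick several varied members per family, favouring plausible zinc-binding groups, plus a few non-peptide hits and a known inhibitor such as MLN-4760. Family size partly reflects the analogue series deposited in BindingDB, so we shouldn't rank by size alone. These are candidates for binding: a score of 0.9 does not imply a 90% assay hit rate, identify a binding site or predict spike blockade.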